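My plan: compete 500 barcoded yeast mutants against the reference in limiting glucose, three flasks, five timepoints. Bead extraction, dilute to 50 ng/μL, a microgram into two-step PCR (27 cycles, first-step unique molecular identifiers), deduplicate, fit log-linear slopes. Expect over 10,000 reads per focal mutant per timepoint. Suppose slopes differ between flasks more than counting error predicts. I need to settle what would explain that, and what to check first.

Your counting model assumes that each count represents an independently sampled molecule, so I would start with whether the material supports that. Amplicon methods run into trouble when template is scarce, as it can be with a large genome. Yeast is favourable: at about 12 Mb, a microgram holds roughly 75 million genomes. Even if the reference takes 90%, that leaves about 15,000 copies per mutant. Incomplete tagging, or RNA inflating an absorbance reading, could lower the usable number, but this would show up in your deduplicated counts. Calculate counting error from those counts, and make sure the identifiers are long enough to avoid frequent collisions.

Chance early amplification of a few barcodes is the obvious suspect, but it needs few founding molecules to matter. With thousands per barcode, the luck of individual molecules averages to a percent or two, and first-step identifiers collapse their descendants anyway. Consistent barcode-specific amplification bias mostly changes the intercept. Neither is likely to produce substantial slope differences.

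The cultures are a stronger candidate. Ten thousand independent counts give about 1% error per point, or roughly 0.003 per sampling interval in a five-point slope. At that precision, small differences in aeration, glucose, temperature or transfer timing can measurably change relative fitness, because mutants differ in how they handle lag, fermentation and respiration. Each flask can then give an accurate but slightly different answer.

I would expect real flask-to-flask variation in selection to explain most of the excess, and your library plan is sound. First check the existing trajectories, using deduplicated counts: smooth lines that diverge between flasks, with similar mutants shifting together, indicate culture effects, whereas isolated jumps at one timepoint indicate sample handling. Then re-extract and amplify a few split pellets. If those agree near counting error while the flasks disagree, include a flask variance term in your fitness uncertainties, because deeper sequencing will not remove it.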